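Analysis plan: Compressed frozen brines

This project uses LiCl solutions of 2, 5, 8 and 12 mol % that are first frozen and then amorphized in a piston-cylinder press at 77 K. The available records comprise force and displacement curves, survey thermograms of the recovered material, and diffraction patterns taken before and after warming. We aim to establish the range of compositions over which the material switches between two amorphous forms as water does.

Densification, heat release and halo displacement will not count as proof of switching. A solute-dominated glass can show all three while merely relaxing at nearly water's transition temperature. The primary criterion will be whether the annealed dense glass has its own, lower glass transition.

We will add pure water and a concentrated reference to the series. To expose that transition, samples will be warmed to 175 K at 1.9 GPa, decompressed to 0.15 GPa at 140 K, and quenched. Each will be scanned at 30 K/min to just above its first exotherm, short of crystallization, then annealed near 128 K for 30 minutes, cooled and scanned again.

On magnified traces, a first-scan glass transition near 120 K followed by a spike and exotherm will be scored as polyamorphic. Loss of that feature, with both scans sharing the reference's large step near 140–142 K, will be scored as relaxation. A large rescan step will never decide the score alone. In brines amorphized from the frozen state, it can lie near 140 K and grow with salt content while polyamorphism persists.

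As supporting evidence, onsets Tg measured at heating rates q of 10–50 K/min will be fitted to ln q = constant − E/(R·Tg), R being the gas constant. Activation energies E near 20–40 kJ/mol will be considered water-like, and those near 60–90 kJ/mol solute-dominated.

Diffraction at 2 K intervals will test for a jump with coexisting halos against a drift spanning about 10 K. Because salt broadening can disguise coexistence, every assignment must agree with calorimetry.

Relaxing samples will be described as continuously approaching their ambient-pressure structure, without the name low-density amorphous ice. Samples with only survey data will receive provisional assignments based on composition.

We anticipate a limit near 10 mol %, but it depends on preparation and reports conflict. The analyst must therefore locate it within this series.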